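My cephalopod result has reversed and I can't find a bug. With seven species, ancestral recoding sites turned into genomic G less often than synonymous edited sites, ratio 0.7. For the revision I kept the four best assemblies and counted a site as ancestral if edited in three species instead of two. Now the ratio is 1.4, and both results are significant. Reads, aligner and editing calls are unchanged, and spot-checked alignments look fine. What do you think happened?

I suspect your new definition and species set selected a different population of sites. Going from two of seven species to three of four is a big tightening, and it also filters on the outcome, because a species with genomic G cannot count as edited. The true direction is unsettled in coleoids, so neither ratio in itself signals a bug.

There are three plausible contributors:

- The stricter rule favours strongly, consistently edited sites. At those recoding sites the G-encoded residue is already well tolerated, so G may fix readily unless the unedited form is also needed, whereas at weak sites it is often harmful. Widely shared synonymous edits may also sit in constrained duplexes, lowering your denominator. Compare the classes within editing-level bins.
- The rule discards replacements. With three of four required, any site with G in two species disappears, and a site with one G needs editing detected in all three others. If that removes proportionally more synonymous events, the ratio rises. Define ancestral editing without the lineage in which you score replacement.
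- Dropping species changed the branches or ancestral states. Editing in two close relatives may be recent, so G elsewhere can be the ancestral base miscounted as a replacement. Require editing on both sides of the relevant node, and check direction with an outgroup.

The quickest diagnostic is to run the two missing combinations, seven species with a threshold of three and four species with a threshold of two. For all four runs, tabulate recoding and synonymous replacement rates separately, with raw counts. That shows whether the threshold or the species set drives the flip, and which class moves. Then compare retained and dropped sites for editing level and number of species with G.

For the revision, I'd hold out each target lineage in turn, infer ancestral editing from the rest of the tree, match on editing level and coverage, and bootstrap by gene. To argue that editability itself is adaptive, also estimate the minimum number of strong recoding sites that must prefer G if it isn't. Those should become G at least at the synonymous rate and the rest at least at the nonsynonymous rate, so test for a shortfall in all four runs. If the direction still depends on the definition or species set, show that sensitivity and avoid resting an adaptive claim on either ratio. Both can be significant because they estimate different things.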